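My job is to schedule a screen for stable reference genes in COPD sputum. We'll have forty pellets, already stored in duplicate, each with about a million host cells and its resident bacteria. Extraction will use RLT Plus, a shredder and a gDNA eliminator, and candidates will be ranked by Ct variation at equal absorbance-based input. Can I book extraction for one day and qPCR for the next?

The usual objection is that a failed extraction would mean recalling a patient, but the duplicates cover that. What my timetable does assume is that a treatment reaches all of its target in one pass. A sheltered fraction escapes however well the treatment works outside. An active antibiotic can look useless against biofilm inside implanted catheter pieces, probably because tissue plugs keep it out, which is why the tubes are split beforehand.

Here it is DNA that would be sheltered, probably within bacteria that withstand the lysis buffer. It gets past the eliminator and adds to the absorbance. Patients with more of it would contribute less real RNA, so a steady gene could look variable and I might reject it. Cleaning up afterwards would wreck the schedule too, since DNase can take up to six rounds and degrades RNA along the way.

So the bacteria must be broken before the column, which shredding won't do. I'll give each pellet 350–600 µL of RLT Plus, allowing for liquid held by the beads, and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant goes onto the eliminator, and I'll purify without DNase. I'll book a pilot morning first for universal bacterial PCR on RNA that hasn't been reverse transcribed. If that is blank, as it should be, I can confirm the two days.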